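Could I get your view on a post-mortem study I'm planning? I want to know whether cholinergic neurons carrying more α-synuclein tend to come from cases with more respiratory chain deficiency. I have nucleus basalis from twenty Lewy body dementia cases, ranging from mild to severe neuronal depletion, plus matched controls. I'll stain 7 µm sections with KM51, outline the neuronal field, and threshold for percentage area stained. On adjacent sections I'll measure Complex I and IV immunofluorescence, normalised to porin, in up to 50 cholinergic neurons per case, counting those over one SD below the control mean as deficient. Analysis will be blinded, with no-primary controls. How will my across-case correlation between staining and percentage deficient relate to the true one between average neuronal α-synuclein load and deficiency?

The two measurements have different denominators. Deficiency is scored per surviving cholinergic neuron, whereas KM51 staining is scored per area of tissue. Outlining the field includes the space where neurons have been lost, so the somatic part of the stained area is roughly the load per neuron multiplied by neuronal density. KM51 also labels Lewy neurites and extracellular deposits, which add signal belonging to none of the sampled cell bodies.

The density term would be harmless if it varied little, but these cases span mild to severe depletion. As a rough illustration, a case with twice the load per neuron and one third as many neurons shows only two thirds as much somatic staining. That is enough to reverse case rankings. Tissue shrinkage and persisting neurites may offset some of the loss, but cannot be assumed to cancel it. Neither blinding nor porin normalisation corrects this.

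The staining steps are less worrying. Harsh retrieval for KM51, such as formic acid, cannot damage mitochondrial epitopes on separate sections. Lipofuscin in aged neurons can add fluorescence and mask deficiency, but the no-primary controls should reveal its size and allow it to be excluded or corrected.

The measured correlation will therefore be an unreliable estimate of the intended one. If the more depleted cases have greater neuronal load and more deficiency, as is plausible, it will be pulled downwards, making a true positive relationship look weak, absent or even negative. If deficient neurons have instead been preferentially lost, staining and deficiency could fall together and create a spurious positive relationship. The direction cannot be guaranteed without neuronal counts. The remedy is to co-label α-synuclein with choline acetyltransferase, measure load within each cholinergic cell body, including those with no staining, and average per case. That value should be correlated with percentage deficient, with neuronal density reported alongside and the conclusion limited to surviving neurons.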